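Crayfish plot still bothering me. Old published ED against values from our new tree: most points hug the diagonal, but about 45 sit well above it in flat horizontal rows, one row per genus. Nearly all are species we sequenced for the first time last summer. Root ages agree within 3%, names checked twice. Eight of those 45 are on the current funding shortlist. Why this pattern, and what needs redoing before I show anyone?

Those 45 old scores were almost certainly imputed. Without sequences, the species probably received their genus mean, which tends to inflate ED because it copies scores from a tree where fewer species share each branch. With old values on the vertical axis, the rows mean your tree finds them less distinctive than published.

The bias varies with method and group, and can run low, so confirm this against the old methods and tip list. If your new values are actually on the vertical axis, check instead whether your tree still has those species in genus polytomies.

Before showing anyone, rerank every species across a few hundred of your dated trees, placing any still unsequenced within their genera, since others may overtake the eight. Check the support for those eight placements and report how often each makes the cutoff. Then replot with imputed species coloured separately, and tell whoever holds the shortlist that it may change.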